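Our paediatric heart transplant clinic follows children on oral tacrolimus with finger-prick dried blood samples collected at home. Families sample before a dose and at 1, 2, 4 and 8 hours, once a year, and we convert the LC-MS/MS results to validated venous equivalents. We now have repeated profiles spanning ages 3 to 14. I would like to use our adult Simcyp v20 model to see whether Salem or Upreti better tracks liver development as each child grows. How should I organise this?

Organise it as a grid of two liver functions by three gut curves. Following the same child over time does not separate the organs, since both develop together and every dose passes through both. However the blood is collected, oral AUC is dose × fa × Fg × Fh / CL, where the fractions describe absorption and escape from gut and liver. Tacrolimus has an Fg of around 0.2, so a poor gut assumption can put exposure out by about twofold.

Begin by opening the intestinal CYP3A4 settings under each liver option and saving a record. Version 20 supplies a maturing gut with Salem and no gut ontogeny with Upreti, which is why two default runs cannot answer your question.

Next, fill the grid by hand. Give both liver functions the maturing gut curve, then the flat one, then one made from the hepatic Upreti parameters. Do not alter CYP3A5 ontogeny. Plot the exported enzyme abundances, Fg and clearance over age, and make sure that raising enzyme in either organ lowers AUC.

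Simulate every visit at the child's age and dose at the time. Form the ratio FE = predicted/observed for AUC over the sampled hours, trough and peak, taking the simulated peak at the time of the highest measured sample. Bias is 10^mean(log10 FE). Absolute average fold error is 10^mean(|log10 FE|), which should be at most 2 and ideally at most 1.25.

Finally, regress FE on age, allowing for repeated visits within each child. Keep the combination that has little error and little drift. If different gut curves favour different liver functions, report that these profiles leave hepatic maturation unresolved.

Upreti in both organs may largely correct the overprediction from its default setting, though it can put troughs about a fifth too low. Its backing is narrow and other centres' findings vary, so verify it in your heart recipients, with troughs assessed separately.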